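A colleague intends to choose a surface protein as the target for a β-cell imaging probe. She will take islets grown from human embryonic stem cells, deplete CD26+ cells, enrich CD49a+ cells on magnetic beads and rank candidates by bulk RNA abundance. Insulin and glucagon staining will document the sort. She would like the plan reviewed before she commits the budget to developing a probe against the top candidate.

Bulk expression values arise from all the cells lysed together, whatever the tube is called. After this sort, those can include insulin-negative δ cells, at something like one cell in six. Her stain would not identify them, so she could end up building a probe against a δ-cell protein. The carryover is documented for a single line and differentiation protocol, and other laboratories' results are mixed, which makes her own preparation the one to examine.

She should stain cells from before and after sorting for insulin, somatostatin and nuclei, with a no-primary control. She should then tally somatostatin-only cells over several hundred nuclei, inspecting clumps for touching δ and β cells. If enough persist to influence the ranking, she should report their proportion and treat the data as β-enriched.

In that case, each finalist needs co-staining with insulin and with somatostatin. Distinct signal in β cells and almost none in δ cells weighs against a δ origin. I recommend approving the sequencing and releasing the probe budget once these checks are done.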